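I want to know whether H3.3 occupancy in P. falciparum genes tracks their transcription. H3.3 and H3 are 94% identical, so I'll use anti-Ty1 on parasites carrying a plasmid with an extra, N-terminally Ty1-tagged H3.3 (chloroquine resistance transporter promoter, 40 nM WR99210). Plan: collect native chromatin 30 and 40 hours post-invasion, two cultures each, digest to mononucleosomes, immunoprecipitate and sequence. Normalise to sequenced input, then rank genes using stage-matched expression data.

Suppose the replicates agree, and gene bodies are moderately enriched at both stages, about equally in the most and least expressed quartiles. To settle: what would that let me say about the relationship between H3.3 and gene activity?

Could excess tagged H3.3 spill into quiet genes and flatten a real difference? It would have to swamp normal deposition. The chloroquine resistance transporter promoter is modest beside histone promoters, and these stages make abundant histone for replication, so even with several plasmid copies that is unlikely. Input normalisation accounts for uneven nucleosome recovery, and reproducible enrichment shows that the immunoprecipitation worked. A strong dependence on expression should therefore separate the extreme quartiles.

I could say that, at 30 and 40 hours, H3.3 occupies gene bodies largely independently of transcript abundance, so its level there does not mark how active a gene is.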